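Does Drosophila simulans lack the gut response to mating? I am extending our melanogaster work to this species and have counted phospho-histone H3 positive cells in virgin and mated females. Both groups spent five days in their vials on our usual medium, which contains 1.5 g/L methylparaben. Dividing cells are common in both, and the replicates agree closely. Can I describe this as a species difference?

Gut mitoses respond to microbes as well as mating. Virgin vials can turn slimy, probably for lack of burrowing larvae, lifting your controls to the mated level however well replicates agree. Inspect the food daily for a mucous film. If you find one, repeat with about 3 g/L methylparaben for both groups, matched solvent and fresh vials every one or two days. This dose is a rule of thumb, so check that it stops the film and that simulans survives and lays normally. Consider a species difference only once clean virgins show few mitoses.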